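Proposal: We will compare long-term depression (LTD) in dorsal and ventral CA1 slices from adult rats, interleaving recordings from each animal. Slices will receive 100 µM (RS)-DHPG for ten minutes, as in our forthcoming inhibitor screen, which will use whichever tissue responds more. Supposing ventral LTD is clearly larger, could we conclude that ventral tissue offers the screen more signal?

Review: Unequal time since slicing might bias the comparison, but interleaving takes care of that.

Two tissues are being ranked at one dose. That misleads when the ranking is extended to their ceilings, since a more sensitive tissue can respond more without having greater capacity. Here, 100 µM gives only about half-maximal LTD, and a claim about the dorsal ceiling would need about 1 mM, checked at 3 mM.

This proposal makes no such extension, because the screen uses the very treatment being tested. Whether the ventral advantage reflects sensitivity or capacity, the screen benefits equally. The conclusion would stand. Run the comparison at 100 µM as written, and take the tissue with the larger depression.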